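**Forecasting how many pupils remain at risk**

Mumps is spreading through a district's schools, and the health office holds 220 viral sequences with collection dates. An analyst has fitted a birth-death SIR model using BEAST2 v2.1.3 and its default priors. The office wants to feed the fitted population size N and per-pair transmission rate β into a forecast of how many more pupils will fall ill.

Begin with how infections arise. With S susceptible and I infectious people, they occur at rate βSI. Initially S is close to N, so early growth reveals βN. The eventual case count, however, depends on N itself.

This BEAST2 setup can put N about fivefold too high and β about tenfold too low, even when chains converge. The errors partly cancel in βN but would distort the forecast. Why they take this direction is unknown.

As susceptibles dwindle, branching slows, so tree shape carries information about N. Approximate Bayesian computation extracts it by comparing simulated and observed trees. It tends to recover N and β much better, while BEAST2 remains preferable for removal and sampling.

1. Branchings represent transmissions, so build a bifurcating maximum-likelihood tree, then root and time-scale it using tip dates.
2. Epidemics are random, so simulate ten trees per proposal, randomly pruning each to 220 tips.
3. Remove differences in orientation and scale by ladderizing every tree and dividing its branch lengths by their mean.
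4. Measure shared structure with a kernel K, summing Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright) over all internal node pairs, one from each tree. Here d² sums squared differences between corresponding child branch lengths, and Δleft and Δright score the children. Set Δ to zero for tips or mismatched child configurations.
5. Normalize as K(A,B)/√[K(A,A)K(B,B)], then average across simulations to obtain k, so that one lucky tree cannot trap the chain.
6. Given uniform priors and symmetric proposals, accept with probability min(1, exp[2(k_new − k_old)/τ]).
7. Continue for about 10,000 steps, setting τ = 0.01 + 0.01·exp(−0.0025t) at step t. Forecast from paired draws of N and β.

This reasoning assumes homogeneous mixing, constant sampling, no transmission after sampling, and branching at transmission times. Support comes mostly from idealized simulations and labs disagree, so test both pipelines on comparable simulated alignments instead of applying fixed corrections.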